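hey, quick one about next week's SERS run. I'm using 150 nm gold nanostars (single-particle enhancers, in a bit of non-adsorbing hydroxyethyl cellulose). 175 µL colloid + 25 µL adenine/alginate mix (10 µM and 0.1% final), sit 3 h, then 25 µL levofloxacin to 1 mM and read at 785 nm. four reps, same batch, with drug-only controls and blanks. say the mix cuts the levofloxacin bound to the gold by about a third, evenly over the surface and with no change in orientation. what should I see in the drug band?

Follow the levofloxacin from the pipette. You add about 225 nmol to a final 225 µL, and at typical colloid concentrations the gold can hold only a tiny fraction of that. Nearly all stays dissolved, where its unenhanced Raman signal at 1 mM should be small beside the SERS. Some may associate with alginate, but any effect of that on binding is already included in your one-third reduction. The band therefore reports the drug on the gold, especially at the tips. Since the loss is even and orientation is unchanged, the tips lose a third too, and each remaining molecule scatters as before.

The next question is whether the gold stays equally enhancing. Adenine or the drug could encourage aggregation, while alginate could oppose it. With spheres that would matter greatly, because most of their signal comes from junctions between particles. Your stars already have their own hot spots, and the cellulose helps keep them dispersed without occupying the surface. Aggregation would have to raise average enhancement by 50% to hide the drop, and a difference approaching that is unlikely here. Stars this large can settle somewhat over 3 h, so give the controls the same wait and mix gently before reading. Matching extinction spectra would be an easy confirmation.

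Finally, the light has to be assigned to the right molecule. Adenine's strongest band, near 735 cm⁻¹, is well away from levofloxacin's near 1,395 cm⁻¹. It has weaker features around the drug band, but your mix-only blank will show whether they matter.

You should see the background-corrected drug band fall by about a third, to roughly 0.67 of the volume-matched drug-only control, with essentially the same position and shape. A control band of 900 counts would become about 600, with the adenine band appearing alongside it.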